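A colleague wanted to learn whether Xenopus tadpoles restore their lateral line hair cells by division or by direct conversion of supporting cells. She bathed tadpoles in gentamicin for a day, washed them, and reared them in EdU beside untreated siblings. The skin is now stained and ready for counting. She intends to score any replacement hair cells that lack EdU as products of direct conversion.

A labeled hair cell arises when its precursor passes through S phase with EdU present. Precursors responding during the day in genticamin may have completed that phase already, so unlabeled cells cannot establish direct conversion, even if labeling merely matches controls.

She should repeat the experiment with EdU in the gentamicin bath, give siblings EdU alone, and rear both in plain medium until hair cells return. Because this concern comes from slight evidence in zebrafish, she should also test labeling after washout and across both periods to locate the response in tadpoles.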